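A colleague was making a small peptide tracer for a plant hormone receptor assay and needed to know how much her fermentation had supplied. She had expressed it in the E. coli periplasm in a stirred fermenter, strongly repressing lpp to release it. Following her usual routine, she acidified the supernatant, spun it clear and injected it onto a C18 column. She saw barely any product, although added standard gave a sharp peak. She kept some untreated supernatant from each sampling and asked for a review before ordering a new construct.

Traces like these can arise from a productive culture. Cells severely short of Lpp shed outer membrane vesicles, and peptide is probably carried inside them. If the vesicles withstand acid, their contents never reach the column as free peptide, and almost the entire yield can go unseen. Her added standard was outside any vesicles, so its peak says nothing about extraction. Success in microtiter cultures would not clear the assay either.

She should postpone the order and remeasure with detergent.

1. She should use the retained supernatants, from which only the cells were pelleted. Acid precipitation, filtration or ultracentrifugation could discard the product.
2. She should heat them in SDS sample buffer and load several dilutions on a 10–20% Tricine gel. Every gel needs a dilution series of purified tracer, plus a sample from before induction to expose host bands at the same position.
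3. After Coomassie staining, she should quantify the intact band, leaving out fragments and any lanes beyond the standards' linear range.
4. Dividing micrograms in the band by microliters of original supernatant in the lane gives g/L. Multiplying by the liquid volume fraction gives the amount per liter of broth.
5. She should compare HPLC with the gel on the same early, middle and late samples. Only agreement within replicate error at every stage justifies using HPLC, and any change of medium, scale or repression calls for a new comparison.

If a clear band accompanies a tiny peak, she should report the gel value, verifying a doubtful band by immunoblot or mass spectrometry. That value may exceed what she can purify.

The effect is documented for only one fusion peptide in one host, and enclosure is unproven. She can look for vesicles by checking whether supernatant OmpA exceeds that of an unrepressed control while extracellular DNA indicates little lysis.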